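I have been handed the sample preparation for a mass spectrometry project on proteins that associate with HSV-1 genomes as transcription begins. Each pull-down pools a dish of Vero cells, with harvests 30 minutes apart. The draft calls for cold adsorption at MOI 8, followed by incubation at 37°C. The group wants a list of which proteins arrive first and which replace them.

The natural first move is to tighten entry, perhaps with a temperature-sensitive mutant that releases its genomes into the nucleus on cue. I would gain little, though. Genomes that arrive together still begin expression at quite different times, apparently because of events within the nucleus. Pooling those cells could make successive binding partners look simultaneous.

I will put my effort into temperature. After an hour at 4°C with rocking every 15 minutes, the dishes get a cold PBS rinse and go rapidly to 39°C, where they remain until harvest. I need to rehearse with a thermometer in a spare dish. I will also increase the MOI to around 20, since a dose that reaches every cell can still leave the typical cell far behind the leaders.

Heat could change my background proteins, so each harvest needs an equally heated mock. The benefit is known mainly from a heat-responsive reporter, so before booking the instrument I will compare native ICP4 onset by staining at both temperatures. I won't count on cleaner late samples.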